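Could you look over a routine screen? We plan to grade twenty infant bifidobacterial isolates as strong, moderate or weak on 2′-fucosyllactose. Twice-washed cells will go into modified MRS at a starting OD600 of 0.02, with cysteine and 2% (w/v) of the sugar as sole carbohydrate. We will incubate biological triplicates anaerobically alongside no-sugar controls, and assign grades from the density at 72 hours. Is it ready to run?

The usual worry is sugar carried over from the starter culture, but your washes and no-sugar controls cover that.

My concern is that every grade depends on a single high level of the input. Many processes do best with a middling push and lose ground under a stronger one, which you never see if you test only the top. In premixed magnesium phosphate bone cement, for instance, grinding the powder finer gives less of the intended water-rich mineral, probably by hindering water entry.

Your equivalent of extra grinding is extra sugar. Any isolate that is past its optimum will read low, however closely its replicates agree, and you may discard one of your best.

On 2′-fucosyllactose, final biomass can peak and then drop, with 2% missing nearly half of the attainable yield. That drop is unexplained and known from just one B. infantis strain, so find out how your own isolates behave before starting.

Take a known utilizer and several isolates through 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%. Record whole curves for 72 hours, since an early plateau may give way to further growth. Plot blank-corrected final OD against concentration, then run the screen near the peak and at a second level. Give any isolate headed for a weak or moderate grade its own series.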